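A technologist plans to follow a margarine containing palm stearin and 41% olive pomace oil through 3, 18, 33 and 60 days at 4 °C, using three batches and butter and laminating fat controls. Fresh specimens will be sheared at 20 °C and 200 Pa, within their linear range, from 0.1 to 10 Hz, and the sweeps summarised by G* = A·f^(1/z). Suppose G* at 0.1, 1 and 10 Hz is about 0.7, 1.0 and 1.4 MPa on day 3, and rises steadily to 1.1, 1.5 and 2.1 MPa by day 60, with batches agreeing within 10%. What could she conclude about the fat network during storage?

In this model, A is the modulus at 1 Hz, so it rises from 1.0 to 1.5 MPa. Across two frequency decades, G* increases 2.0-fold on day 3 and about 1.9-fold on day 60. The exponents are therefore about 0.15 and 0.14, giving z values near 6.6 and 7.1. The applied stress produces strains of only about 0.01–0.03%, consistent with probing an intact network.

A poor power-law fit could make these parameters misleading, but that would require appreciable curvature on logarithmic axes. Successive decades give ratios of 1.43 and 1.40 initially, and 1.36 and 1.40 finally. Departures from a straight line are thus roughly 1%, against a stiffening of 50–57% that is visible at every frequency without fitting.

Warming from 4 to 20 °C will melt some lower-melting crystals and could erase part of the structure formed in storage. However, the high-melting palm stearin framework persists, and specimens of every age receive the same warming. The comparison therefore captures lasting changes as expressed at 20 °C.

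She could conclude that the network stiffens progressively by about 50% between days 3 and 60, well beyond the batch variation, while retaining essentially the same weak frequency dependence. In weak-gel terms, interaction strength rises with little evidence of changed connectivity, since the small shift in z is within rounding of the moduli. Continued crystallisation or strengthening of crystal contacts is a plausible cause, although the sweeps alone cannot identify the mechanism or establish a polymorphic transition.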